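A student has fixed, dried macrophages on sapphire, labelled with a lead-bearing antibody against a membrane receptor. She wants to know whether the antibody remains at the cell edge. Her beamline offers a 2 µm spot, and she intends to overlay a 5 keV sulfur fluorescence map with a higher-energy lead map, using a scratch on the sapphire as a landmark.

She should map the lead first and leave the sulfur outline until last.

**Question 1. Why does the sequence matter when she has a landmark?**

Even a fixed, dried macrophage can shrink during a 5 keV scan. Surface antibody mapped afterwards could fall inside the earlier outline and look internalised. The scratch reveals drift but says nothing about deformation. Dose is a plausible, unproven cause. In thin specimens it scales as fluence × photon energy × mass energy-absorption coefficient, making it roughly tenfold greater at 5 keV than at 15 keV for equal fluence.

**Question 2. How should she collect the data?**

She should photograph every cell before exposure and use spares for focusing and dwell tests. Next she picks the lowest energy giving a good label peak, with 14 keV being suitable for lead. She records all the lead maps, saving full spectra, before any low-energy exposure. If these already show the outlines, she can omit the second scan. Otherwise she maps at 5 keV with the briefest dwell that gives a clear edge. Finally she takes new photographs, compares dimensions and looks for distortion along the slow scan axis.

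**Question 3. What must she verify before trusting the overlay?**

She should fit the spectra, register on the scratch and compare the outline with a native element, such as zinc, in the first scan. A mismatch beyond about 2 µm calls for a lower dose, or an outline from the first scan or original photograph.

Pb Mα at 2.35 keV overlaps S Kα at 2.31 keV. She can subtract a scaled Pb Lα map, calibrated on a sulfur-free standard, only where the maps align. Failing that, she should outline with phosphorus.

Laboratories report mixed findings on shrinkage, and order may matter less with cryogenic samples or much lower doses. Mapping a spare twice will test her own setup.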